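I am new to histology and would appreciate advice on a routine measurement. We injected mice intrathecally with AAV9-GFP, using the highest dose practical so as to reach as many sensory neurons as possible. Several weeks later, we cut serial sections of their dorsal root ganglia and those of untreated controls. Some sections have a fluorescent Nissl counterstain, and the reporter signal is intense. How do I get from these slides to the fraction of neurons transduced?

The combination of a high intrathecal dose and intense expression is what stands out. Under those conditions, some of the most fluorescent neurons can fail to take up Nissl stain, and some neurons are lost and replaced by nodules of satellite cells. Counting by the counterstain alone can make delivery look both less effective and gentler than it was.

Include DAPI and, if possible, a second neuronal marker, and acquire images without saturation. Working blind to treatment with GFP off, outline each Nissl-stained neuron whose nucleus is visible.

Now make the essential second pass. View GFP beneath the outlines and add every overlooked cell that has neuronal dimensions, neuronal shape and a recognizable nucleus. Label these Nissl-negative, and tally borderline cases apart. Crowded groups of tiny nuclei belong in your damage record and stay out of the neuron count. The second marker helps reveal neurons with neither GFP nor Nissl signal, although injury may dim it as well.

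Judge all outlines against one threshold from identically processed untreated ganglia. If the first pass yields N neurons, of which P are positive, and the second adds A positives, that animal's percentage is 100 × (P + A)/(N + A). Show 100 × P/N next to it, since this adjustment lacks formal validation and the missed fraction may prove small.

Then assess injury on adjoining hematoxylin and eosin sections, still blinded. Use a scale running from normal tissue, through extra mononuclear cells, to nodules replacing single or multiple neurons. Compare treated and control mice for neurons per section and the proportions below and above about 22 µm in diameter. Matching values weigh against major loss, but only stereology measures it. With lesions present, your percentage refers to the neurons that survived.

Should the ganglia look healthy and the second pass come up nearly empty, Nissl outlines suffice for this dose, lot, transgene and endpoint.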